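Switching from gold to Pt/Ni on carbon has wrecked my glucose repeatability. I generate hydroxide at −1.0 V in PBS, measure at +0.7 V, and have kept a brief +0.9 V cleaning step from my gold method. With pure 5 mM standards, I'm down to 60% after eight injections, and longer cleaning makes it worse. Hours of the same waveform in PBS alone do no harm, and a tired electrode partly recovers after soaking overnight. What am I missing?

Most likely, you are cleaning in the wrong direction. Gold cleans through oxide formation and stripping, but here nickel oxidizes the glucose, and the product, gluconate, probably binds to oxidized nickel. Your +0.9 V step keeps the nickel oxidized and makes more product. That fits the harmless blanks and overnight recovery.

I would try these in order:

1. Replace the +0.9 V step with a hold at −0.2 V versus Ag/AgCl for 60 s after each measurement, to release the product before the next pulse. The −1.0 V pulse won't reliably do this. These are starting values, so compare drift at 5 mM with no hold and nearby potentials.
2. Shorten the measurement to the briefest usable window. After the hold, flush promptly and rest at open circuit. Avoid idling at 0 to +0.2 V, which can worsen fouling.
3. Run five to ten blank cycles between injections, and dilute to 0.5 to 1 mM.
4. If the cathodic current fades, use a constant current matching the fresh electrode's value, staying below visible bubbling.

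The other candidates are poisoned platinum, which makes less hydroxide, and nickel loss, since gluconate can complex it as the local pH falls. To distinguish them, compare fresh, tired and soaked electrodes by CV in glucose-free 0.1 M NaOH. An intact nickel redox charge, alongside a weaker current at −1.0 V in PBS, points to platinum poisoning. A permanently smaller charge suggests lost or passivated nickel, so replate and limit anodic time.

Log the cathodic charge on every injection as an early warning. If drift persists, bracket samples with standards, or add NaOH to the carrier and omit the prepulse.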